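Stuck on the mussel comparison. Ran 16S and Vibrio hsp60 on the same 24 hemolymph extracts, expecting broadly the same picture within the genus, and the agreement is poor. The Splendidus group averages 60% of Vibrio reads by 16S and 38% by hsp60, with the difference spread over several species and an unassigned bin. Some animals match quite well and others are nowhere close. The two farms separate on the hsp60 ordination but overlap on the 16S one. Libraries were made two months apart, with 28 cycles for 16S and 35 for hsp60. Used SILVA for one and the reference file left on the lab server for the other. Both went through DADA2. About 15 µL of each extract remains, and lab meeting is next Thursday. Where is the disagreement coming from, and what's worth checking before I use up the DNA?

Most of the disagreement probably comes from 16S being unable to resolve Vibrio species. Short reads are often identical across species, and SILVA's species labels are unreliable, so Splendidus can absorb its relatives. That would also explain why only hsp60 separates the farms. Variable 16S copy number adds further distortion.

Next I'd suspect the inherited reference file, since missing or mislabeled species could create your unassigned bin. Third is hsp60 primer bias, plus random amplification of scarce template over 35 cycles, which could explain the erratic animals.

Before Thursday, use only the existing data. BLAST the main ASVs from both markers against type strains, including the unassigned ones, and remove anything that isn't Vibrio. Reclassify hsp60 against cpnDB plus current genomes, then collapse both datasets to identically defined clades. If the gap closes, it was taxonomy. Check DADA2 losses too, especially at merging, and whether the worst animals have few Vibrio 16S reads. Make sure farm isn't confounded with processing batch.

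If disagreement remains, take three discordant and three concordant extracts and run duplicate hsp60 PCRs at 2 µL each, alongside a known DNA mix. Scattered duplicates indicate low template, so pool replicate reactions. A consistently skewed mix indicates primer bias, best checked by targeted qPCR.

For lab meeting, present 16S at genus level and the hsp60 species results as provisional.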